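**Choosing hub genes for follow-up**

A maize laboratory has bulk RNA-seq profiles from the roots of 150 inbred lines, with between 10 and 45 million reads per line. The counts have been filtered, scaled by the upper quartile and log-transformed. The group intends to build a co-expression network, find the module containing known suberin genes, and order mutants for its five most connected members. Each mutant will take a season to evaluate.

Hub rankings inherit every error in the underlying correlations. Because many genes respond disproportionately to library size, scaling can leave trends that invent connections or cancel real ones, even when principal components look clean.

Before building the network, calculate each normalized gene's Spearman correlation with L, the log filtered raw total. For n samples, only about 5% should fall outside ±2/√n. If clearly more do, correct gene by gene. Without homogeneous biological groups, regress each gene's log expression on L and build the network from the residuals. This also removes any biology confounded with L.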